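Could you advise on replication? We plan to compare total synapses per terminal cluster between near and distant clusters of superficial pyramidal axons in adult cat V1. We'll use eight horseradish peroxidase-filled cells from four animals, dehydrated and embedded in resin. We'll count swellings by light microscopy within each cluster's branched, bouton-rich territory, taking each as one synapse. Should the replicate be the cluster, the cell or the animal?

Shrinkage during embedding is the usual worry, but it changes distances and leaves your totals per cluster alone.

More relevant is that shape is standing in for identity, which inflates a count whenever something else shares the shape. In plant virus micrographs, for instance, two separate shells lying together can pass for one properly fused twin particle. For that error to matter, the mimics must be common where you count. On these axons they are common along the straight segments linking clusters, where nearly half the swellings hold mitochondria without vesicles and counts need multiplying by about 0.55. Your counts stay inside clusters, where almost every swelling forms a synapse.

Keep one synapse per swelling, then, and analyse the counts as they stand. Calculate the near-versus-distant difference within each cell, average those differences within each animal, and treat the four animals as your independent replicates.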